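The inhibitor PR-957 is used to measure how much protein-degrading activity belongs to one proteasome subunit, β5i. A dose just sufficient for the most familiar β5i-containing particle leaves another partly active, possibly because a neighbouring subunit alters the site. The subunit's share then reads low.

A gel stain reveals hydrogenase complexes by their use of hydrogen. Under dilute gas, even a major complex can stay invisible, probably because some forms need more. In both methods, conditions adequate for one target overlook a less responsive one.

**Exercise**

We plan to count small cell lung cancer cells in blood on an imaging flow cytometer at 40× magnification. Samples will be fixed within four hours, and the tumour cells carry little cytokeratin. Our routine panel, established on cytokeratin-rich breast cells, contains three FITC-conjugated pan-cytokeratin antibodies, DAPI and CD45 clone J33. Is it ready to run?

**Solution**

The panel was established on an easy target, so harder ones may fall below detection. The lung cells correspond to the resistant proteasome and the invisible complex, and will probably be undercounted. In microwells, direct cocktails miss roughly nine such cells in ten; this instrument needs its own check.

Broad isoform coverage does not guarantee brightness. Here the stronger test comes from several secondary antibodies binding each primary. Try unlabelled IgG1 primaries at 5 µg/mL, followed by Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL. Exchange J33, also IgG1, for IgG2a clone 5B1. Before starting, compare both stains on matched low-cytokeratin spikes, with unspiked blood to check specificity.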